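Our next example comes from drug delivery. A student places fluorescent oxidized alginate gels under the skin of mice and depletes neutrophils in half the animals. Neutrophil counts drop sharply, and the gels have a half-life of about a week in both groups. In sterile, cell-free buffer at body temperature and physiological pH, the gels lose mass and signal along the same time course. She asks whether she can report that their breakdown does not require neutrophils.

You should recall when that conclusion gets us into trouble. If a material depends on oxidants from cells to break down, the handful of neutrophils that escape an antibody may be enough to destroy it. Depletion then changes little even though the cells matter. For such a material, we would disable the oxidative burst, and we would ablate the cells and watch their return, before dismissing them.

Now look at her tube of buffer. There are no cells in it, and the gel falls apart just as quickly as it does in a mouse. Hydrolysis accounts for the whole rate, so there is nothing left for surviving neutrophils to explain. The word "oxidized" tells you how the alginate was prepared, which is what makes it hydrolyze readily.

She can therefore take her result at face value. She should normalize each gel to its early signal, compare half-lives with confidence intervals, and plot the buffer curve beside the animal curves. Then she can report that breakdown is consistent with hydrolysis and does not require neutrophils.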